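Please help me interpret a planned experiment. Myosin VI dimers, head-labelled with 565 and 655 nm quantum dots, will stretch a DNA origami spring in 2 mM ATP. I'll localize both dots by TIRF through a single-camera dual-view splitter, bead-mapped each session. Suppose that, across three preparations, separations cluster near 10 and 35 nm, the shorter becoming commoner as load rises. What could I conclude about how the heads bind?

Channel misregistration is the first thing I would weigh, since it adds directly to the measured separation. Bead mapping usually leaves errors of a few nanometres, and stage drift moves both simultaneous images together. Confusing your two populations would take roughly 25 nm of error, which would also have to track load across three separately mapped preparations. That is unlikely.

The short distance itself deserves more care. Separations cannot be negative, so roughly 5 nm of localisation error per dot, together with the dots' size and linkers, can make nearly coincident heads appear about 10 nm apart. This limits how literally you can read that peak, but it cannot turn a 35 nm separation into a 10 nm one.

You could reasonably conclude that the heads adopt two binding arrangements: a distant one spanning about one actin half-repeat, as in hand-over-hand walking, and an adjacent one, consistent with inchworm-like stepping, which load increasingly favours. Stable positions of both dots throughout each dwell would support both heads being attached. The data would not specify which actin subunits the adjacent heads occupy, or by themselves show that this arrangement anchors more strongly.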